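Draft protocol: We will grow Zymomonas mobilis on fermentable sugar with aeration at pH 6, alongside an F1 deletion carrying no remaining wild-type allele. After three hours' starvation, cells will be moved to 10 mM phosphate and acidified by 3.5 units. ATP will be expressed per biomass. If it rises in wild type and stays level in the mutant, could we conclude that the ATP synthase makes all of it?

Comments: Most readers would ask about surviving gene copies in this polyploid organism, but the stated genotype disposes of that.

The weaker point is that the conclusion rests on one alteration, with no measurement of what it should leave working. Biological functions lean on common structures and support, so removing one often disturbs another. Prolines put into the herpes protein gB to prevent its postfusion form also cost it its native closed form, probably because both need the same straight helix.

Here the deletion is supposed to leave substrate-level ATP production working. If it doesn't, any ATP that wild type makes that way will be booked to the synthase.

The risk is real, although the evidence is thin and the cause unknown. Starved F1 deletions can respond feebly to glucose, which needs no synthase to yield ATP, while an FO deletion with a normal glucose response can still show a modest rise after acid. Your result would be consistent with synthase activity, without excluding general metabolic impairment. To say more, revise as follows.

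1. Add a confirmed FO deletion.
2. Split every starved batch into acid, mock and 5 mM glucose treatments, correcting responses for baseline and mock.
3. Accept as background only a mutant that responds to glucose as wild type does.
4. Report wild type's excess over that mutant after acid as provisionally synthase-dependent, and the remainder as unexplained.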